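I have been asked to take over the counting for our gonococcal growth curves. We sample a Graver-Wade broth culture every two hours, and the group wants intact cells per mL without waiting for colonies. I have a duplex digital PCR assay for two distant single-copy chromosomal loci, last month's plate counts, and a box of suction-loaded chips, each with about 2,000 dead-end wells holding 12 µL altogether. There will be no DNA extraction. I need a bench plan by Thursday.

My count depends on each cell reaching its well whole, so that both loci light up together. What touches the cells before then? If I set this up like any other PCR, master mix does, and gonococci can lyse in those alkaline reagents. Their DNA would scatter, giving fewer cells and more single positives. Adding cells last and hurrying would only shorten the exposure. I should put the cells in the wells first, where lysis leaves both targets together.

1. I will confirm that the chip accepts a second addition without displacing the first.
2. I will prepare 8 µL of cell-free mix per chip, containing primers, probes and 5 µL of 2x master mix.
3. I will dilute each sample in fresh Graver-Wade to roughly 250 CFU per 2.5 µL, or about 0.1 cells per well.
4. I will load that 2.5 µL alone, partly filling the wells.
5. I will load the mix, seal immediately with oil, and cycle, starting with 10 minutes at 95°C.
6. I will calculate cells per well as ln[q0/(qA × qB)], where qA and qB are the fractions negative for each locus and q0 is the fraction negative for both. This removes chance pairings.
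7. I will multiply by well count and dilution factor, then divide by the mL of suspension in those wells.

Before trusting a curve, I want a dilution series checked against plates. I also want a chip of supernatant (1,000 × g, 15 minutes), which should show few doubles and about as many singles as the whole suspension. Autolysis explains some background, but extra singles in the suspension would point to my handling.

The numerical gain over very fast premixing is not established, and long DNA fragments can pass for cells, so I will measure the bias with a premixed chip alongside.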